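The sludge test I've been reading about is meant to tell how much of a polymer microbes consume. It counts all dissolved carbon that vanishes as eaten. Yet carbon can leave the water unmetabolised, probably as fragments stuck to sludge or glass, making the polymer look too biodegradable.

Brain mapping has a counterpart. Alignment software is judged by the gaps between landmarks that an expert places on sections and on an atlas, so her mistakes get charged to the program. Each time, one source is assigned a sum that has two.

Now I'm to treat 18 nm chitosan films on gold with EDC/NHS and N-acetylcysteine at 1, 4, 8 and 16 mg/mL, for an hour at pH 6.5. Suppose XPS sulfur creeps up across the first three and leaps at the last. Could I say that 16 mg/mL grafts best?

Sulfur is my sum, and thiol on the metal corresponds to the stuck carbon or misplaced landmarks. It would inflate my grafting estimate. Worse, in this particular system excess thiol appears to dislodge the chitosan as it binds the gold, so the leap could mean I'm losing the film.

I'll therefore let integrity pick the eligible doses. Any film thinner by ellipsometry than its buffer-only control, or showing rising Au 4f or 162 eV thiolate, is out. Even 8 mg/mL may fail, since thinning and exposed gold precede detectable thiolate. Among survivors, I'll take the lowest dose where the 164 eV sulfur levels off.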